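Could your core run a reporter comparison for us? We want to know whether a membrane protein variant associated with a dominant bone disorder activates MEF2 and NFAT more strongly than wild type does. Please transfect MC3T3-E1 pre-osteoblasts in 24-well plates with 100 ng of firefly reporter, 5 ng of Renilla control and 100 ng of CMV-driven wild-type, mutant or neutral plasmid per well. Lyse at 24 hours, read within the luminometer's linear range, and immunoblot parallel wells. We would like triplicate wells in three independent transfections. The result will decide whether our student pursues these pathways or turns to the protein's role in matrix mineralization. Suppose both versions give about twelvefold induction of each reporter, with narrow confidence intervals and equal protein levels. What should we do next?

Twelvefold induction with narrow intervals would show convincingly that both proteins can activate these reporters. Equal protein levels argue against a stronger mutant being disguised by poorer expression, and readings within the linear range exclude detector saturation. A shift in Renilla could distort the fold values, but it would have to offset a real difference rather precisely to produce a tie.

Could the cells have responded any more strongly? The luminometer's range says nothing about that. A CMV promoter can drive a membrane protein far above its natural abundance, and only one dose has been tested. If wild type already exhausts a shared signaling step or the available transcription factors, a more active variant has no way to give more light. Agreement between MEF2 and NFAT offers little reassurance, because both respond to calcium-dependent signaling and could share a ceiling. Narrow intervals are also just what a plateau would produce.

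Suppose the mutant reaches half its maximal effect with one fifth as much protein. At saturating expression both versions could give twelvefold induction, while at the level supplied by one allele in a patient, the mutant might signal several times more strongly. That is a plausible cause of a dominant disorder, and the student would be leaving the right pathways because the assay concealed it. The variant may truly signal normally, but these data cannot establish that, or even show which explanation is likelier.

A few more plates cost little compared with redirecting a project. The next step should be to titrate both plasmids through roughly 1, 3, 10, 30 and 100 ng, holding total DNA constant with neutral plasmid and retaining the parallel immunoblots. The informative comparison is at matched protein levels where wild type gives a clearly submaximal response. A stronger mutant response there would justify pursuing these pathways, while overlapping curves would support turning to mineralization. Until those curves exist, the student's direction should stay open.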